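When does a second test add little? A bacterial isolate can give a PCR band for a gene it doesn't carry, because a trace of stray template is enough. Sequencing the band seems to confirm carriage, but merely reads the same stray DNA.

Likewise, inhibiting or deleting the herpes simplex polymerase prevents a rise in host transfer RNA, falsely suggesting that the rise requires viral replication. Possibly both treatments simply leave too little viral RNA. In each case, one weakness could mislead every test.

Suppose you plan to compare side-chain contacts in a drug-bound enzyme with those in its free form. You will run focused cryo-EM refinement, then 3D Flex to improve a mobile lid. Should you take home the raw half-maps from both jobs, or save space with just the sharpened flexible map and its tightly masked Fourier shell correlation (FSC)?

That FSC measures agreement between halves built with one deformation model. Anything shared can make errors agree too, and this model probably can correlate noise. If the noise lies in solvent, masking hides it. Like the sequenced band, the curve would reassure you, and you might credit the drug with contacts the data cannot resolve.

Take both sets. Calculate each FSC from unfiltered half-maps, unmasked and then identically masked. A high-frequency bump or plateau in only the unmasked flexible curve suggests overfitting. If you see one, use that map just to place the lid, filtered well short of the onset. Refine the full model, and judge contacts, against the focused map.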